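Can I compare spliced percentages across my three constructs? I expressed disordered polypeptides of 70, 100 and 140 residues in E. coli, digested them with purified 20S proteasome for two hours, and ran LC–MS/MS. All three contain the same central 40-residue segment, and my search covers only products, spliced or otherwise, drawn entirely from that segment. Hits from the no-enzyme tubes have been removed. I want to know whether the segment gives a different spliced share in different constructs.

Dividing unique spliced products by all unique products can mislead across lengths, because short substrates yield proportionally more products with an original end, and those are spliced more often. Your search, however, covers only a central segment, so none of your products contains an original end. Bacterial expression also rules out the chemical synthesis errors that can imitate splicing.

Go ahead with the ordinary ratio. Calculate it for each replicate digest using identical search settings, compare the constructs with confidence intervals, and report it as that segment's share of distinct sequences.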